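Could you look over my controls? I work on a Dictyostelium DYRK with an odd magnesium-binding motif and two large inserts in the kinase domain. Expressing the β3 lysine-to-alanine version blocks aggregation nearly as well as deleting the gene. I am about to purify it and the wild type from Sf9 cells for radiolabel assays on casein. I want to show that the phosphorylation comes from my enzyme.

Make more mutants before purifying. In such an unusual DYRK, the lysine mutant could block aggregation while remaining roughly half active, and a truly inactive version might leave aggregation untouched. Add activation-loop tyrosine-to-phenylalanine, atypical loop-residue and catalytic-aspartate substitutions. Assay equal amounts together on casein in the linear range, including a mock purification and enough replicates to resolve twofold differences. Compute 100 × (mutant − mock) / (wild type − mock), and take a well-behaved mutant near zero as your control. Nobody knows how often the lysine is this dispensable, so let your measurements decide.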